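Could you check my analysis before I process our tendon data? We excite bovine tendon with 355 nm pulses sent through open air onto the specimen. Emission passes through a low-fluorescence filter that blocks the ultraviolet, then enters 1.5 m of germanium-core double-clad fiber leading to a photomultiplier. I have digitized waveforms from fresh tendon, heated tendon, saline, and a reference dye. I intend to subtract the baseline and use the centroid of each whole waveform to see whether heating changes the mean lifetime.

Your analysis suits this setup. That kind of fiber needs extra care when it also delivers the ultraviolet pulses. Light absorbed in the doped core near the launch end then produces a burst of fluorescence ahead of the sample's emission, pulling the centroid earlier. Your excitation travels through air, and scattered ultraviolet is blocked before it reaches the fiber. Nothing excites the core, so you have no early burst to exclude and no reason to change the fiber length.

Go ahead as planned:

1. Average the samples before the pulse and subtract that constant from the waveform.
2. Keep the entire rise and five to seven lifetimes of decay.
3. Calculate the centroid C = ΣtI(t)/ΣI(t), where I(t) is the corrected signal at time t.
4. Obtain the instrument delay t₀ by subtracting the dye's known lifetime from its centroid, using the same channel and detector settings.
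5. Report τ = C − t₀ as each specimen's intensity-weighted mean lifetime.

Make the routine checks that saline is flat and the detector is unsaturated, then compare fresh and heated tendon.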